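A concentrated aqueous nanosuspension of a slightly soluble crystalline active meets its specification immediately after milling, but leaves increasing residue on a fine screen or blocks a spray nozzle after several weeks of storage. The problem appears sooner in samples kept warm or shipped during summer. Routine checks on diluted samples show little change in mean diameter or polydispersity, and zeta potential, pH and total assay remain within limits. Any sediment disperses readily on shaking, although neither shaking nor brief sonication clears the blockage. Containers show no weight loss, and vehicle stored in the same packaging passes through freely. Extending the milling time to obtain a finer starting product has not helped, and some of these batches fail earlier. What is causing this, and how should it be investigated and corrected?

The likeliest cause is Ostwald ripening producing a few large crystals, often needles or plates. Warmth and temperature cycling accelerate it, and longer milling adds more soluble fines and amorphous material. DLS misses rare large particles, and dilution may dissolve them. Zeta potential, redispersibility and assay say nothing about crystal growth.

Examine the screen residue and undiluted suspension by polarised microscopy, without letting the slide dry. Compare the residue with starting material by XRPD or Raman, since a hydrate or different polymorph is the main alternative. Fused clusters would instead suggest inadequate stabiliser coverage.

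For ripening, reduce solubilising surfactant or cosolvent, screen growth inhibitors such as PVP, HPMC or a polymeric dispersant, and mill cooler and no longer than necessary. If the form changes, mill the form that is stable in water. Compare candidates by microscopy and wet sieving, both fresh and after cycling between 5 and 40 °C. Reject any that grow large crystals, whatever DLS shows. Failing that, control shipping temperature or dry the product.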